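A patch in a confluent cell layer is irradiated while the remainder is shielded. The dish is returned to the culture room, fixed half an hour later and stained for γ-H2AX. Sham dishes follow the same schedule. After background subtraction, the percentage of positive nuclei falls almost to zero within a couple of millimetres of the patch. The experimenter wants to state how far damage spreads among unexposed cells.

Quoting that distance as the natural range would probably understate it, because the dish travelled while its cells were signalling.

Let P(x) be 100 × positive nuclei / total nuclei at distance x. In a resting dish, P(x) = B + S(x), where B is background and S is the bystander response. Cells appear to regenerate the signal, so the diffusion length √(2Dt) does not limit S. This regeneration likely depends on messengers accumulating just above the cells, and sloshing disperses them into the bulk medium.

A transported dish thus gives P(x) = B + H + S(x) − L(x), where H is any handling damage and L is the lost response. Its sham gives B + H. Subtraction leaves S(x) − L(x), so the loss survives the control.

To recover S, repeat with irradiated and sham dishes held warm and still, in unchanged medium, until the same fixation time. Estimate L as stationary excess minus transported excess over a preselected band, such as 1.5–3 mm.

Support for this loss is limited, and dilution is inferred. Until you measure L, label the profile a probable underestimate and apply no correction factor.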